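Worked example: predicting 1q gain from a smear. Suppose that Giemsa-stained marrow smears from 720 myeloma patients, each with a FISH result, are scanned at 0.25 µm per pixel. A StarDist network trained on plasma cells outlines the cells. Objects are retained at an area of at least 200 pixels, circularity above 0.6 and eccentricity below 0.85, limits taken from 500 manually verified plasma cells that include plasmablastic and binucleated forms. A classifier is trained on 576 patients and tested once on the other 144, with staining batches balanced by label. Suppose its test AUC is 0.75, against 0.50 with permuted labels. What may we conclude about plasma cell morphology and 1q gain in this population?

A plasma cell on its way to this classifier is aspirated, waits briefly, and is then spread, dried, fixed and stained. It flattens during spreading and may rupture, while a long wait could alter its outline or produce vacuoles. Once dried and fixed, it stops responding, and its size, chromatin pattern and cytoplasm are preserved in the form routinely read by haematologists. Handling could create a false signal only if it tracked 1q status. Staining batches are balanced by label, and nothing suggests that the groups were otherwise handled differently.

The cell next meets the filters, which could in principle discard the large or unusual forms that carry the most information. At 0.25 µm per pixel, however, 200 pixels is 12.5 µm², equivalent to a disc about 4 µm across. Even a small plasma cell of 8 µm covers roughly 800 pixels, and there is no upper limit to exclude large ones. An eccentricity of 0.85 admits a cell almost twice as long as it is wide, and a circularity of 0.6 tolerates a fairly irregular outline. A binucleated or plasmablastic cell usually remains round or oval, and such forms were included when the limits were set. The losses should therefore be mainly fragments, clumps and distorted cells. Losing a few extreme forms would more probably weaken the association than create it.

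The supported conclusion is that plasma cell appearance on routine smears carries moderate information about 1q gain in this population. With 144 test patients and a typical prevalence, the AUC of 0.75 has a rough 95% interval of 0.67 to 0.83, well above the permuted result. This is an association, which may partly reflect accompanying lesions or more advanced disease. It is too weak to replace FISH, and performance in another laboratory would need external validation.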